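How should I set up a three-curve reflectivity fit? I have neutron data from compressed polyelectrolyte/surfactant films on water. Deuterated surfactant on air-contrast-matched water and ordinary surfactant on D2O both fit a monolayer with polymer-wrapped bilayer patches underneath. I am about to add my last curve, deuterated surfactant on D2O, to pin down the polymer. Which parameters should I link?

Your last curve comes from a different isotopic composition, which may assemble differently even though the other two agree. Coverage near 40% can become undetectable there. Link the chains, headgroups, monolayer-bound polymer and patch thicknesses. Simulate each contrast, starting this one with both the bilayer and its attached polymer removed, since it sees patches mainly through that polymer. Then fit both volume fractions per contrast, allowing zero, before adjusting the shared polymer layer. Keep them separate only if that clearly beats linking everything, and report zero as "no extended structures resolved."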